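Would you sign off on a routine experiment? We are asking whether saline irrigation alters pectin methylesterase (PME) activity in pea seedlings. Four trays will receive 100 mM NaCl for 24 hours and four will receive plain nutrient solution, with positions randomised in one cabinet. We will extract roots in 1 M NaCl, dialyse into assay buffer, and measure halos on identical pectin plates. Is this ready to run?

Uneven cabinet conditions would be the usual objection, but your randomised trays deal with that. What catches my eye is that the substance you are testing also gets added and removed during sample preparation. When an enzyme responds reversibly to a small molecule, it behaves according to the concentration it currently meets. Bring all samples to the same concentration, and that part of the treatment effect is gone.

Your controls and treated roots are both flooded with NaCl, and dialysis then makes their ions identical. The plates can reveal a change in recoverable enzyme, but would miss direct stimulation, and you might report that pea PME is indifferent to salinity. In Arabidopsis seedlings, salt seems to act on PME that is already there: extractable activity stays level while wall pectin loses methyl esters. I can't promise that peas do likewise, so I would amend the plan to find out.

Replace the extraction salt with 500 mM KCl. Keep your treated-versus-control comparison on plain plates, but also run each extract on gels with added NaCl, say 25, 50 and 100 mM. The series is useful because a citrate-phosphate gel made with 50 mM Na₂HPO₄ already holds about 100 mM sodium. Load 5 µg protein in matched volumes, with boiled extract on every gel type. Finally, reserve roots from each tray for alcohol-insoluble residue, extract it in boiling water, and probe 5 µg sugar spots with 2F4. A stronger signal in salted roots would indicate de-esterification in the plant itself.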